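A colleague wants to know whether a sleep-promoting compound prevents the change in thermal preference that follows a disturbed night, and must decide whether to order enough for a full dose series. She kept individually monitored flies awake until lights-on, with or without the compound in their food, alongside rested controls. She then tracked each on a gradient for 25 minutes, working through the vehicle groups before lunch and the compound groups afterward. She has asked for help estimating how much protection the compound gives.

Repeat the measurements with one reading per fly, taken where it sits after three minutes alone, before estimating protection. Individuals settle by then, so longer tracking mainly builds a queue. Here the compound groups had hours to recover, and two hours of sleep can erase the warm shift, mimicking protection. Afternoon testing also raises their baseline.

Short trials fit 24–30 flies per runway into two hours. Interleave all groups and stagger deprivation to match recovery. Because the timing is lightly validated and sedation may slow settling, first compare 3, 10 and 20 minutes in dosed flies.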